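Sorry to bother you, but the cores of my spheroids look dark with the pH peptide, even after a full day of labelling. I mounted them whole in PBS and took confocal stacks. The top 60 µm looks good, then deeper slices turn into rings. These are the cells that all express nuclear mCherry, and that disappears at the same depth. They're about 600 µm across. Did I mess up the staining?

Your staining is probably fine, and you've most likely reached the depth limit of the microscope. The mCherry doesn't depend on peptide getting in, so losing both signals at the same depth points to light scattering. Uncleared spheroids in PBS commonly fade within 50 to 100 µm. Deeper slices look like rings because light reaches the edges through very little tissue, while the centre lies beneath much more.

The most direct check is to section a few. Fix labelled spheroids in 4% paraformaldehyde for one to two hours, sink them in 30% sucrose, freeze in OCT and cut at 10 to 20 µm. Image the widest sections, which pass through the centre, alongside a spheroid with no peptide. Avoid detergents, alcohols and paraffin processing, which can strip a membrane-bound peptide. A little coloured dye in the OCT around the spheroids makes them easier to find.

If the sections show intact red nuclei and peptide in the interior, it was purely optical. After a day with pHLIP, an acidic core may well be the brightest part, with a dim band just beneath the rim. If the very centre has fragmented or missing nuclei, you also have a necrotic core, which is common at 600 µm, so judge the labelling in the living layer around it or grow them to about 500 µm, as smaller ones may not acidify enough. Only if healthy cells deep in the core lack peptide would I revisit the staining. In that case, label some dissociated cells at pH 6.5 and 7.4 to confirm the probe responds, then try less strongly buffered medium to let the core acidify.

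If you need them whole, try a detergent-free clearing medium such as fructose and glycerol, with a matching long-working-distance objective, and check that the peptide signal survives. For live imaging, two-photon helps but may still fall short of the centre. More laser power alone will mostly bleach the surface.

Keep the stacks you have, but don't read the fading with depth as a change in pH. The outer signal may be mostly adsorbed peptide, which you can check with a non-inserting control such as K-pHLIP.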